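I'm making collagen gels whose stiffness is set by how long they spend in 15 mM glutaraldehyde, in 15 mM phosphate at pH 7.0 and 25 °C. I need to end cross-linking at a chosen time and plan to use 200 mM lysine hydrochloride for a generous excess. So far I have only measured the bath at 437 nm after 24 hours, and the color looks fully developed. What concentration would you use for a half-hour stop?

Provisionally, I would use 50 mM and then wash. Extra hydrochloride brings extra salt, so 200 mM can color more slowly than even 20 mM yet look complete tomorrow.

That optimum is lightly tested, so compare 20, 50, 100, 150 and 200 mM in gel-free bath at pH 7.0. Include 50 mM supplemented with 150 mM NaCl, where slowing points to salt. Follow 437 nm every five minutes, scale everything to the high doses' shared 24-hour value, and take whichever leads at half an hour. Since timing matters, also measure remaining aldehyde directly.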